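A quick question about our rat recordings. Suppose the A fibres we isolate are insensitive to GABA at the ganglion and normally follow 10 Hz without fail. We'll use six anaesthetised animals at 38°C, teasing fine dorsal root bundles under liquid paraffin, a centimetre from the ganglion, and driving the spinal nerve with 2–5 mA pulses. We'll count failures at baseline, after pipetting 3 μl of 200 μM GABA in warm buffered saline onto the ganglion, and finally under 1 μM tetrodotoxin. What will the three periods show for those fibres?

The drop lands near a delicate teased bundle, so I'd first ask whether it could disturb the recording. But it is only 3 μl, warm and buffered, and the electrode is a centimetre away under paraffin. That is too little to cool, move or short the bundle appreciably, and these fibres conduct securely at 10 Hz.

So I'd expect essentially no failures at baseline and none after GABA, with one fixed-latency spike per pulse. Under tetrodotoxin, latency should lengthen and failures climb to about 100% as it penetrates over some minutes, because A-fibre conduction depends on tetrodotoxin-sensitive sodium channels. Only the stimulus artefact should remain.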